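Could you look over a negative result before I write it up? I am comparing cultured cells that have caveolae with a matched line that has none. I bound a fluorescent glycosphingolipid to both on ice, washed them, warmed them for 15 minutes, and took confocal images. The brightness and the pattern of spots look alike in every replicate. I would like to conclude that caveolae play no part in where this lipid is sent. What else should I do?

Your cells had only 15 minutes to handle a single pulse. Caveolae bud slowly, so other routes probably dominate that early, and missorting takes hours of lipid excess to show. Keep 5 µM albumin-complexed BODIPY-lactosylceramide on the cells for 3 hours at 37 °C, wash, and chase without probe for 1 hour. Image live with LysoTracker, looking for lysosomal accumulation in the cells lacking caveolae. Retain your short experiment as the control that should match. Results differ between laboratories, so check both conditions side by side in several clones.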